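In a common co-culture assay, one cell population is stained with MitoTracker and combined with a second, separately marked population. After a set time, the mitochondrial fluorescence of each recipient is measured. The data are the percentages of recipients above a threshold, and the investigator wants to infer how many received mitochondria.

A recipient's signal is the sum of autofluorescence, dye arriving in donor mitochondria, and dye arriving alone. Only the second term represents transfer. Unstained donors account for the first, but the third reaches every recipient and can overwhelm a rare event.

That third term depends on how much releasable dye the donors hold at mixing. Rinses mainly empty the space around cells, whereas the internal store drains slowly. It follows that donors must have time to drain elsewhere.

Therefore, stain a day ahead, rinse with PBS, wash five times in medium, and culture the attached donors without dye for about 24 hours. Discard the dye they have released by removing that medium and washing the harvested pellet twice.

To estimate what remains, separate the populations with a 0.4 µm insert throughout the assay and calculate background as percent positive with stained donors minus percent positive with unstained donors. It should approach zero. Measure it each time, since the interval is supported in few systems. Dye passing through contacts escapes this control, so verify important results with a mitochondrially targeted fluorescent protein.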